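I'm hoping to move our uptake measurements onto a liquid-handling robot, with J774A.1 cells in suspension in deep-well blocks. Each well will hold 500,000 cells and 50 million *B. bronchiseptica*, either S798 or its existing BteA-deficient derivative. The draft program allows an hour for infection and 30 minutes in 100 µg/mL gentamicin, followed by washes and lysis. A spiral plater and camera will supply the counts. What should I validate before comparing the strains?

Validate the killing step first. The camera will count a colony the same way whether its founder was inside a macrophage or survived in the medium. For S798 and its derivatives, a complete kill in 30 minutes looks to require about 1 mg/mL, although this is practical lore more than a well-measured threshold.

As a planning figure, expect about 0.01% of wild-type input back, or 5,000 bacteria per well, and roughly double for the mutant. A few thousand outside survivors among 50 million would noticeably shrink that gap.

1. Load a block with each strain's full inoculum in your usual volume of assay medium, leaving out the macrophages.
2. Have the robot add gentamicin to 0, 0.1, 0.3 and 1 mg/mL. Make sure every well gets the same 30 minutes.
3. Pellet and wash the bacteria so that carried-over drug cannot suppress growth.
4. Spread each treated sample in full by hand. A spiral plater takes only a small volume, and you need a detection limit far below your lowest intracellular count.
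5. Confirm that the untreated wells give growth, then program the lowest dose that leaves no colonies from either strain. Keep 100 µg/mL if it passes, as nobody has established that 1 mg/mL spares all internalized bacteria. If nothing passes, lengthen the incubation and rerun the block. This test covers free bacteria and can't exclude survivors clinging to cells.
6. Add macrophages for a pilot at your planned 100 bacteria per cell, with no centrifugation to promote contact. That is thought to avoid appreciable cytotoxicity over an hour, but only on anecdotal grounds, and robotic mixing could add damage of its own.
7. Collect supernatant before the washes and lysis, and measure lactate dehydrogenase against uninfected wells handled identically. Leaky cells let gentamicin reach their bacteria, which lowers counts.

If release is raised, reduce the bacterial load or soften the mixing and repeat. When it stays near baseline and both strains are cleared, lock the program and start the comparison.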